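An effect that rises early and then subsides can be invisible to a late measurement. When a tiny dose of manganese is injected into mouse cortex, even distant brainstem targets can brighten on MRI within hours. By the next day they have dimmed, probably because removal outstrips the dwindling supply. A single next-day scan understates them, as any endpoint may when the process has moved on.

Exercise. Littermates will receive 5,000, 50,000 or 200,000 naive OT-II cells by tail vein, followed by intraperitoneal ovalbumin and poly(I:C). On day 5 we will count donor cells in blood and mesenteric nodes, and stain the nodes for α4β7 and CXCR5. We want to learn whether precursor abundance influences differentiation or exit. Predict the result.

Solution. Nothing is sampled between stimulus and endpoint, leaving time for groups to diverge and rejoin. Immunization corresponds to the manganese injection, and day 5 to the next-day scan. Expect similar marker frequencies and relative egress, inviting the false conclusion that abundance never matters.

The analogy tells us when to look, but supplies neither a direction nor a mechanism. Although competition suggests the opposite, the two larger transfers give a higher α4β7+ fraction on day 3, for reasons still unknown. CXCR5 frequency and relative egress show no such detectable effect. Add a day 3 harvest at every dose, comparing nodes because low-dose blood contains too few donor cells. Subtract the 5,000-cell percentage from each of the others, and expect positive α4β7 differences that approach zero by day 5.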